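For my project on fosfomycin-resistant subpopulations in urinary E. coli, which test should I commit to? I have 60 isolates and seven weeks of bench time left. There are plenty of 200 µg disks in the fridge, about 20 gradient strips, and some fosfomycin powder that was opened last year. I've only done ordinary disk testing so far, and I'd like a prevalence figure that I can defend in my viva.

Commit to an abbreviated population analysis profile on all 60 isolates, with disk testing alongside. It needs only dilutions and colony counts, and gives you a measured frequency to defend. Inner colonies alone are weak evidence because E. coli readily produces fosfomycin-resistant mutants, and EUCAST says to ignore them in routine reading.

1. In week one, order glucose-6-phosphate and preferably fresh fosfomycin, as the powder takes up moisture. Pilot with the old powder if ATCC 25922 gives an agar dilution MIC of 0.5 to 2 mg/L. Use Mueller-Hinton agar with 25 mg/L glucose-6-phosphate, adding it and the potency-corrected drug at 50 °C.

2. In week two, run disks and agar dilution MICs on everything. Check that the disks contain 50 µg glucose-6-phosphate, and record zones and inner colonies separately. Fix your definition now, for example a susceptible isolate with survivors at a frequency of at least 10^-7 at eight or more times its MIC and above your chosen breakpoint. Name the standard, since EUCAST and CLSI differ greatly.

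3. In weeks three to five, profile 20 isolates weekly on 0, 16, 64 and 256 mg/L. Spot 10 µL of tenfold dilutions of overnight broth, and spread 100 µL undiluted on separate drug plates to catch rare survivors. Use two independent cultures, because an early mutation can inflate one count, and include ATCC 25922 each run. Count at 24 and 48 hours.

4. In week six, repeat disagreements and use the strips on about six representative sets of parent, survivor and survivor after five drug-free passages. Keep week seven spare.

Report prevalence with a Wilson 95% confidence interval, which will be up to about 12 percentage points either way. Expect to be asked about spontaneous mutation, which can itself exceed 10^-7, so show the control's frequency and how prevalence changes at stricter thresholds.

If time slips, profile the disk positives and ten random negatives, and present the figure as a screening estimate.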